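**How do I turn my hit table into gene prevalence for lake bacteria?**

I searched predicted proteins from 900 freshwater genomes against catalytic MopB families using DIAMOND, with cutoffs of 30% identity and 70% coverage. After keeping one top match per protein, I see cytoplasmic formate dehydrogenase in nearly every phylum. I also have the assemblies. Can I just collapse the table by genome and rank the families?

**Best answer**

Most people would add the cofactor-less relatives to the database, rerun the search and trust the new winners. Unfortunately, that still inflates the count. Nqo3/NuoG of complex I has the same fold and N-terminal iron-sulfur domains as NAD-dependent formate dehydrogenase. Its missing metal ligand hardly affects scoring, so it can match the enzyme better than it matches your NuoG references. You need to inspect that position in every hit, including the excellent ones.

1. Search the assemblies and translate the complete matching genes. Predicted proteins often end prematurely at a selenocysteine codon, so preserve that position through translation and alignment.
2. Align all candidates with characterized formate dehydrogenases and NuoG proteins. Find the ligand column using a known structure, such as E. coli formate dehydrogenase H. Do not mistake the iron-sulfur cysteines for it.
3. Retain sequences with cysteine or selenocysteine in that column. Reject well-aligned sequences lacking both, and call fragments or doubtful alignments unresolved. This is the step that corrects the count.
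4. Build a tree and examine adjacent genes. Complex I neighbors point to NuoG, while formate dehydrogenase partners support the enzyme. If many genomes seem to have complex I without NuoG, suspect mislabeling and broaden your references.
5. Calculate prevalence as genomes with at least one retained sequence divided by 900. Give it with and without unresolved candidates, state the fraction of hits rejected, and rank the families again.

The misassigned fraction is not well quantified, so there is no correction factor to borrow. Your present count is only an upper bound on detected carriers. Even a sequence with the ligand has no proven substrate, activity or reaction direction. Finally, don't apply this residue rule across your whole table: some MopB enzymes use serine or aspartate, and AioA and IdrA work without a protein ligand to the metal.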